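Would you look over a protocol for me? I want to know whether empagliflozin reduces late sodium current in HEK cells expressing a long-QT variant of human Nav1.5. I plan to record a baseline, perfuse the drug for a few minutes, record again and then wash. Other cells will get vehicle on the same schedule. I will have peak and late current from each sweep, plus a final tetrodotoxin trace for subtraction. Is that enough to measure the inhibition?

Yes, your paired design suits the question. Extra constructs become necessary when people map the rise in peak current after a day of drug exposure and washout. There they need Y1767A, which removes the response to empagliflozin and mexiletine, because relying on F1760A can miss that dependence. You are applying empagliflozin for only minutes. Such exposure does not raise peak current, so there is no enhancement to map.

Let the baseline stabilize, and keep the voltage protocol and pulse rate constant. Subtract the tetrodotoxin trace, then average late current over the same window in every sweep. For each cell, calculate fractional inhibition as 1 − (late current in drug / baseline late current).

Do the same calculation for the vehicle cells to account for rundown, and compare the groups with cells nested within transfections. Use the washout to assess reversibility. Report peak current too, so that readers can judge whether any inhibition is selective for the late component.

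Run the protocol as written, without adding a day-long incubation or further mutants.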